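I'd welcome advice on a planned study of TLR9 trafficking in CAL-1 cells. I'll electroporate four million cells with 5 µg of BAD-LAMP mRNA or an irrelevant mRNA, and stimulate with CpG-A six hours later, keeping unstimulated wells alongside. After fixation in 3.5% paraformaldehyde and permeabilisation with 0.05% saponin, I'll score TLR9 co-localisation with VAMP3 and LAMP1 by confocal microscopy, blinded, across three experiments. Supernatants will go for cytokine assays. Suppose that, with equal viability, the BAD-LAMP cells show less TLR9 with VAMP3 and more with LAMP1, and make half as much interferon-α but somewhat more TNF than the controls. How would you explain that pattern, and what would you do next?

Your pattern fits the way TLR9 output depends on location. Signalling from early, VAMP3-positive endosomes favours IRF7 and interferon-α, whereas signalling from late, LAMP1-positive compartments favours NF-κB and TNF. If BAD-LAMP had no effect, both the images and the cytokines should match your irrelevant mRNA control, which shares the electroporation and RNA exposure.

Confocal overlap only reports proximity within a few hundred nanometres, however, so an overexpressed membrane protein could raise it by enlarging or clustering LAMP1 compartments. To explain everything, that remodelling would have to be substantial and also redirect signalling. General damage fits poorly, because viability is equal and TNF rises, and the cytokine shift cannot be an imaging artefact. A broader acceleration of endosome maturation remains possible, but I think it less likely after a brief pulse of a protein these cells normally express. Your existing images, including the unstimulated wells, will show whether compartment size, number or position has changed appreciably.

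The extra TNF could itself dampen interferon production, as it can in plasmacytoid dendritic cells. A modest rise is unlikely to explain both a halving and the receptor's relocation, though it might amplify the effect.

My reading is that BAD-LAMP promotes TLR9 movement from interferon-signalling endosomes into late endosomes, shifting the response towards TNF. Next, I would knock down endogenous BAD-LAMP, predicting more TLR9 with VAMP3, less with LAMP1 and more interferon-α. I would then rescue with near-normal amounts of wild-type BAD-LAMP or a mutant in its cytoplasmic sorting motif, following TLR9 location and IRF7 and NF-κB activation over time. Tracking an unrelated cargo, such as the transferrin receptor, would show how selective the sorting is.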